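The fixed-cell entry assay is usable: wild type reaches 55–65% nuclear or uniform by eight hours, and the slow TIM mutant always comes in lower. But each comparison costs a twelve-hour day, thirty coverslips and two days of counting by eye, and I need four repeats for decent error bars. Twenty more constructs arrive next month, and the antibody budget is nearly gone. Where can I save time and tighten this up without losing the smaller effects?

Your biggest saving is to replace the full time course with two time points and let software do the counting. Use your existing curves to pick the time when wild type is rising fastest, where small delays show best, and keep eight hours as the second.

Move to glass-bottomed 96-well plates coated with concanavalin A. Each well needs only 40 to 50 microlitres of antibody, and twenty constructs in duplicate fit on one plate with wild type and the slow mutant. Use one plate per time point, fix in 4% formaldehyde for 15 minutes, and refrigerate in PBS to stain another day. Four independent transfections then come to eight plates for the whole set.

Your modest wild-type entry may mean the cells are short of importin alpha 1, which imports TIM. Before the constructs arrive, run one time course of wild type and the slow mutant with full-length importin alpha 1 or empty vector, sampling hourly for the first four hours. Faster, fuller entry could shorten the day and widen your range. If the mutant still separates, add a fixed amount routinely and choose new time points. Keep matched wells without it, despite the extra plates, since excess might hide small defects.

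If the constructs can still be given a fluorescent tag, do that and drop the antibodies, after checking that tagged wild type and slow mutant behave as before. Otherwise, cotransfect one fluorescent PER as the common readout for TIM variants and stain only for TIM, testing two- and fourfold greater dilutions.

Image with a DNA stain and use CellProfiler to measure the nuclear to cytoplasmic ratio in about 200 coexpressing cells per well. A continuous ratio retains shifts that categories lose. Try the pipeline now on slides you have already scored. If segmentation is poor, score coded images by eye at the two time points.

For tighter error bars, compare each construct with wild type from the same run, treating day as a block and each independent transfection as one replicate. Keep all four repeats, since extra days usually help more than extra cells. Save full time courses for the interesting or borderline constructs.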